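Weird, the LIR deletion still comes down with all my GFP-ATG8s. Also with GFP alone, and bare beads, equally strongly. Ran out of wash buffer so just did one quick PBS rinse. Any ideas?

That is almost certainly background from the single rinse, since bare beads bring down just as much. This run cannot tell you whether the deletion binds.

1. Make fresh wash buffer with 50 mM Tris pH 7.5, 150 mM NaCl and 0.1% NP-40. PBS with 0.1% Triton also works.
2. Wash four times with 1 mL, cold, for three minutes each, moving to a fresh tube before elution.
3. Include wild type to confirm that real binding survives.

If bare beads remain positive, the deletion may be aggregating. Spin the lysate at 20,000 g for 15 minutes, preclear it, block the beads with 1% BSA and try 300 mM salt. If only the deletion stays sticky, switch to alanine substitutions at the two LIR anchors. These often suffice, but test all six ATG8s, since such mutants can lose LC3B binding while keeping the others.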